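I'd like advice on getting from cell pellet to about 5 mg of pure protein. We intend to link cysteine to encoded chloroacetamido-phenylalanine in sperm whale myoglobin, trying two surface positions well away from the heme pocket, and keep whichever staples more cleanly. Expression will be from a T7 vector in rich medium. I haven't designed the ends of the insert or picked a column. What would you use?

Most people would first ask whether the bulky residue will obstruct the heme, but your positions are far from its pocket. What guides my choice is that the linking chemistry is present from the moment the chain is made. When a product can react before you've finished isolating it, neither a purification handle nor a column can be assumed to be a bystander, and any unwanted covalent bonds will still be there when you assess it.

That argument can't tell you which method is troublesome, so you need a particular fact. Myoglobins with this residue form varying amounts of dimers and oligomers when they are His-tagged and purified on nickel, whereas the same designs are mostly monomeric when prepared tag-free. The reason hasn't been established. If you took the customary affinity route, you might decide that both positions were misplaced when neither was.

End the insert with a TAA stop directly after the myoglobin sequence, put no tag at either end, and use cation exchange. Break the cells in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, where thiol reactions should also be slower. Apply the cleared lysate to SP Sepharose Fast Flow and run a 60-minute gradient to 500 mM NaCl at 1 mL/min. Concentrate the full-length fractions and hold them overnight near pH 8.5. Then choose between the positions, looking for monomer on a gel and the 36 Da loss that marks a closed staple.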